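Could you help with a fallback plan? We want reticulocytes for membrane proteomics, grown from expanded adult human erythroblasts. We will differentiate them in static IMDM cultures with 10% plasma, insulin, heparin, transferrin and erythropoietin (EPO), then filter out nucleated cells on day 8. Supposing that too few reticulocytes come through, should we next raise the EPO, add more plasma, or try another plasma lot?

All three options change an additive and leave the bulk of the liquid alone. When a process is restricted by something common to every trial, adjusting the other ingredients can produce a long run of similar results. It then looks as though the system has reached its natural limit.

Your untouched ingredient is IMDM. Its nutrient and salt levels are unlike those in blood, and 10% plasma doesn't make up for that. Expect only about 20–30% enucleation on day 8. You could spend several donors' cells on titrations, and finally pool preparations that you had hoped to analyse separately.

Change the base first, because it can itself limit terminal differentiation. Human plasma-like medium (HPLM) gives over 50% enucleation by the same day, along with more cells. This rests on one laboratory's work, and nobody knows which components matter, so replace the whole medium. Add 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, leaving out insulin and heparin. If serum proteins would trouble your analysis, substitute 10 µg/mL low-density lipoprotein as the cholesterol source, and expect a similar or slightly lower yield. Refresh on days 3 and 6, harvest around day 8, and judge the change by reticulocytes obtained per erythroblast seeded.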